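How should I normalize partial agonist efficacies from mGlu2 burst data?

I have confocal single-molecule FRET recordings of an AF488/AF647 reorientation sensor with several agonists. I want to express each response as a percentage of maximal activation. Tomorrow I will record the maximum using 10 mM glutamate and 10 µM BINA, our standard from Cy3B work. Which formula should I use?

Use 100 × (f − f₀)/(fmax − f₀), with the active fractions for agonist (f), no ligand (f₀) and your reference (fmax). However, record that reference with 1 µM BINA. Under 488 nm excitation, BINA adds fluorescent background, so 10 µM can conceal bursts and distort fmax, skewing every percentage. Subtraction cannot bring those bursts back. With your saturating glutamate, 1 µM reportedly achieves full reorientation while bursts remain detectable. Support comes from just one setup, so check protein-free blanks with and without BINA, and verify that both doses give equal reoriented fractions with Cy3B.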